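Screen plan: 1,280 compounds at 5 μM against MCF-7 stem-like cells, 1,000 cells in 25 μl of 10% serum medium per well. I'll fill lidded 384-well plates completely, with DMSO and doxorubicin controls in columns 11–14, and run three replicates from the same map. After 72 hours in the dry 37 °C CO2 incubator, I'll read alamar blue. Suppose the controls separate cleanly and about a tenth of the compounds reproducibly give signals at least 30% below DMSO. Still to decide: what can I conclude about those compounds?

Your compound wells differ from the controls in position as well as treatment. In a dry incubator, 25 μl wells near the edge can lose a substantial fraction of their volume over 72 hours, even under a lid. That concentrates salts and drug and alters growth and the alamar blue signal. Your mostly interior controls won't cancel this, and they can separate cleanly regardless. Reusing the map reproduces the bias three times.

The effect could easily be large enough. The perimeter holds 68 of each plate's 320 compounds, about 21%, so a 30% drop in half of those wells would supply your entire hit rate.

You therefore can't yet call these roughly 128 compounds inhibitors. I would expect many outer hits to be positional, with strong interior hits more credible. Plot signals by well, compare row A and P controls with interior ones, and run an all-DMSO plate under identical conditions. Preferably, humidify the incubator, fill the outer two rings with medium only, scatter the controls and change positions between replicates. If you have already screened, retest hits in randomised interior wells with dose responses. Claiming stem-cell selectivity would also need a non-stem-like comparison.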